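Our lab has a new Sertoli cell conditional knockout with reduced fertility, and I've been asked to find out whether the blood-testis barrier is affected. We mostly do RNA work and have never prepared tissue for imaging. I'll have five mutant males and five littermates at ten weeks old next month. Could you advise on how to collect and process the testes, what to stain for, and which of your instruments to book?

I'd pair a biotin tracer assay with junction staining, because a barrier can leak while looking normal. Book a cryostat and a confocal, and practise on spare males first.

Immediately after euthanasia, weigh both testes. Inject one under the capsule with about 30 microlitres of fresh sulfo-NHS-LC-biotin, at 10 mg/ml in PBS with 1 mM calcium chloride. Keep it moist for 30 minutes, nick the capsule and fix overnight in 4% PFA at 4°C. Transfer through 15% and 30% sucrose until it sinks, freeze in OCT over dry ice and isopentane, and cut 10 micron sections.

Cut one end off the other for whole mounts. Tease out its tubules in PBS, digest in 1 mg/ml collagenase for 5 minutes at room temperature, wash and fix for 5 hours at 4°C in 1% PFA with 2 mM calcium chloride. Fix the remainder overnight in Bouin's for paraffin sections and PAS-haematoxylin staining, which reveals germ cell loss. Keep the epididymides for sperm counts.

Stain cryosections with fluorescent streptavidin, DAPI and antibodies to claudin-11 and ZO-1, including a no-primary control. Biotin should stop near the tubule base, so signal towards the lumen indicates leakage. A cadmium-treated mouse makes a good positive control if your animal protocol allows. Sections can hide a fragmented junction network, so also permeabilise the whole tubules, stain for ZO-1 and look for broken cell outlines in confocal stacks of the near wall.

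Tile sections at 20x, on a widefield if that's easier to book, and use the confocal at 63x for junctions. Score the percentage leaking among 100 round tubules per mouse, blinded and away from the needle track, treating each mouse as one replicate. Keep Tris out of the tracer, since it quenches labelling.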